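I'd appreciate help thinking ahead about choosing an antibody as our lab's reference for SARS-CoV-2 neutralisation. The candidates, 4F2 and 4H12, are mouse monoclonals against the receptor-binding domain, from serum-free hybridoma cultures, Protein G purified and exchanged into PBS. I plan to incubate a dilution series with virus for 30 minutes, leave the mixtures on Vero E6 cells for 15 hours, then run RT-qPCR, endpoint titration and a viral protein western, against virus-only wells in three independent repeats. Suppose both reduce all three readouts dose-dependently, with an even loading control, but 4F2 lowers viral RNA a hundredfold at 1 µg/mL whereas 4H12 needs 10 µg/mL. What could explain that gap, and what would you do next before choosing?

A tenfold gap is ordinary for two RBD antibodies, since affinity, epitope accessibility and overlap with the ACE2 site can each produce it. Still, the handling deserves a look.

Protein G's acid elution can aggregate one clone more than another, and dilute antibody in plain PBS can stick to plastic. However, 4H12 would need to lose about 90% of its activity to explain the whole gap, which is unlikely after prompt neutralisation and dilution in protein-containing medium. Serum-free culture also removes bovine IgG as a source of inflated concentrations.

Toxicity would have to disable most cells to cut RNA a hundredfold. Buffer exchange removes glycine and preservatives, IgG at these concentrations is normally harmless, and the even loading control argues against cell loss. Antibody carried into the titration could exaggerate the fall in titre, but that could not explain reduced RNA and protein in the original cultures.

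Most likely, 4F2 is simply the more potent neutraliser, and I would choose it. First, confirm concentration and monomer content, then compare full IC50 and IC90 curves using a second batch and the variants you work with, including an isotype control. Binding kinetics and ACE2 competition would help explain the gap.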